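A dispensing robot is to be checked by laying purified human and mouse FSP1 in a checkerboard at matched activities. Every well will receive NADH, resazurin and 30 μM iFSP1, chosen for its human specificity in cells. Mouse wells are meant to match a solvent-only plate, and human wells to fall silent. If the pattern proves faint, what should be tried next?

The contrast rests on a species preference observed in cells and assumed for pure proteins. Once enzymes are isolated, that preference may hold over only a limited dose range, above which both are suppressed.

Slow mouse wells would then look like short deliveries or carryover, and a working robot might be sent for repair. In fact, iFSP1 inhibits purified mouse FSP1 in this reaction, by an unknown mechanism. IC50 values of about 13 μM for mouse and 0.33 μM for human predict a checkerboard of only 30% and 1% activity.

The next step is therefore less inhibitor. Titrate both enzymes by hand over 0.01–100 μM, where soluble, using the same reaction mixture. Repeat the checkerboard near 2 μM, which should give roughly 86% and 14%, and judge the robot against limits from the hand-pipetted curves.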